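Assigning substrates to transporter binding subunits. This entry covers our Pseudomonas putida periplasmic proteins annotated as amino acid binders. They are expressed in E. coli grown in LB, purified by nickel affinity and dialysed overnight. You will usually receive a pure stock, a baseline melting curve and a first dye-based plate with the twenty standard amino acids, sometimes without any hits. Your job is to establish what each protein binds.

1. Dialyse against four successive changes of buffer, stirring vigorously. This step matters most, because host metabolites can stay bound through purification and rebind during a single dialysis. A protein unresponsive to its true ligand can shift by about 10 °C afterwards. Adding millimolar ligand is no substitute.
2. Rerun the original plate with 20–40 µM protein and 1–2 mm compounds in millimolar terms (1–2 mM), since the earlier negatives say little. Then complete the amino acid class, because annotations predict classes better than single compounds.
3. If nothing responds, unfold in 6 M guanidine hydrochloride, refold through two dialyses and filter, to release stubborn ligand. Confirm a cooperative melt, which shows folding but not emptiness, and rescreen.
4. Take shifts of about 2 °C or more, and related compounds, to titration calorimetry, because shift size predicts affinity poorly. If the stoichiometry is well below one, strip further and see whether it rises.
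5. Try other compound classes only once stripped protein has failed to respond. Stripping does not rescue every protein, and how often carryover explains a blank plate is unknown.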